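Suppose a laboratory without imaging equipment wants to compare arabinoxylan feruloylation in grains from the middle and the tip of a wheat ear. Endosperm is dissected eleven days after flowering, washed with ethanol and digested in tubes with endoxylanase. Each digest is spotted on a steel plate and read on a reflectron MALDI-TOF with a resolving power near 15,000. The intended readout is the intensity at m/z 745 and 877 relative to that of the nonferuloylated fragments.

The right digest follows from what contributes to each peak. A sodiated fragment with P pentoses, A acetyls and F feruloyls appears at

m/z = 41.000 + 132.042P + 42.011A + 176.047F.

Four pentoses with one feruloyl give 745.215. Five pentoses with one acetyl give 743.221, and natural heavy isotopes place that ion's M+2 near 745.227. One more pentose repeats the coincidence at 877. Splitting either pair needs a resolving power around 70,000, so this instrument records a sum:

I(745) ≈ ferulate signal + 0.1 × I(743).

Young endosperm is so acetylated that the second term can dominate, whether digestion happens in a tube or on a slide. Subtracting it leaves a small, noisy difference. It is better to eliminate the term by including acetylxylan esterase in the xylanase digest. Alkali would eliminate both terms.

Confirm that the esterase leaves a feruloylated standard unchanged, then digest paired aliquots with and without it. Add enough to abolish 743 and 875. Use what remains at 745 and 877 to calculate your ratio, which is a relative measure because ionization efficiencies differ.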